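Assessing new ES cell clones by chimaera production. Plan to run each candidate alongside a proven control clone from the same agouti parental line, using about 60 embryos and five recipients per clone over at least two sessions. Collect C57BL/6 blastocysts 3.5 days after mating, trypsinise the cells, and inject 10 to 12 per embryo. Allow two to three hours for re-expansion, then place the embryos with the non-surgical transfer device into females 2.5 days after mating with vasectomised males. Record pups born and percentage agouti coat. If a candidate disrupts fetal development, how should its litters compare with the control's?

Injected ES cells join the host inner cell mass and contribute to tissues throughout the fetus, with the share varying widely between embryos. Because the ES line is agouti and C57BL/6 is black, the proportion of agouti fur gives a rough measure of that share. If a clone disrupts development, the embryos that incorporate most of it are the likeliest to die, while those built mainly from host cells tend to survive. The coats therefore report only on embryos that tolerated their ES contribution.

Injection damage and unsuccessful transfers also reduce births, and a single empty recipient could mimic a harmful clone. However, the control undergoes the same handling, and day 2.5 recipients are appropriate for non-surgical blastocyst transfer. With five recipients per clone over at least two sessions, these losses are unlikely to produce a large, repeated deficit confined to the candidate.

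A disruptive candidate should therefore give fewer live pups per embryo transferred than the control, with smaller litters and possibly some lost pregnancies or stillbirths. Survivors should be mostly black or weakly chimaeric, with few or none of the strongly agouti pups expected from the control. Record births and coat scores by recipient and session so that the consistency of the difference is visible. Normal litter sizes with little agouti would instead suggest that the cells simply contribute poorly, whereas reduced births together with missing strong chimaeras point to developmental harm.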